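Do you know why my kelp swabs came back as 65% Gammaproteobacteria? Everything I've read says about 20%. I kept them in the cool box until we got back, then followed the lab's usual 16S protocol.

My best guess is growth in the cool box, especially if the swabs sat wet and unpreserved for hours. Vibrio, Pseudoalteromonas and Psychromonas thrive on kelp mucus, and some grow even when chilled.

Look at the genera behind that 65%, which is the quickest way to separate the possibilities.

1. A few of those fast growers dominating suggests storage, particularly if the earliest swabs are worst. Next time, put swabs straight into DNA/RNA Shield or onto dry ice.

2. The figure could be real. Granulosicoccus can be abundant on healthy kelp, while ageing or damaged blades favour degraders. Compare with studies of the same species, season and blade region.

3. Processing could inflate it. Recent SILVA releases put the former Betaproteobacteria within Gammaproteobacteria, and some primers miss many Planctomycetes. Match the papers' taxonomy, remove chloroplast reads and check your primer coverage. Coverage alone won't reliably say whether a group reads high or low, so if nothing else explains it, check the share by qPCR for Gammaproteobacteria and total bacteria on the same extracts.

4. Lots of Pseudomonas, Acinetobacter or Ralstonia suggests reagent contamination, especially with low DNA yields. Check your blanks and swab a larger area, around 25 square centimetres.

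To settle it, take paired swabs from five blades, preserving one immediately and holding the other as before, with a field blank and mock community alongside. If storage is responsible, the current samples still give a rough list of what was there, but I wouldn't report their proportions.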